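How far off is "off"? In engineered bacteria, genes driven by T7 promoters keep working under saturating repressor. The harder they are driven, the more they leak, so models assuming one fixed background exaggerate repression.

In yeast, an enzyme with a disabled active site can still stop growth when made abundantly, probably through leftover catalysis. Catalysis then looks irrelevant. In both cases, pushing hard makes a small remainder count.

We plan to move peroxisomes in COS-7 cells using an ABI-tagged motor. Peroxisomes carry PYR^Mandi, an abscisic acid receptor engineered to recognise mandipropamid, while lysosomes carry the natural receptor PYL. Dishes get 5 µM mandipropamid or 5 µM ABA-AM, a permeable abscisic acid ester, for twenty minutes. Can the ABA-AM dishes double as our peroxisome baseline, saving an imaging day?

This baseline also trusts an altered component to stay silent under pressure. The engineered receptor corresponds to the disabled enzyme, and micromolar ligand to the heavy drive. Any resulting peroxisome movement would inflate the baseline and shrink mandipropamid's apparent effect.

Indeed, 5 µM ABA-AM weakly binds PYR^Mandi to ABI despite competing PYL, probably through leftover affinity. Mandipropamid does not detectably activate PYL. Keep the extra day for vehicle controls, and titrate ABA-AM down, starting near 200 nM, where off-target binding falls below 10%. Before booking replicates, check that this dose recruits the motor to lysosomes and leaves peroxisomes behaving as they do with vehicle.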